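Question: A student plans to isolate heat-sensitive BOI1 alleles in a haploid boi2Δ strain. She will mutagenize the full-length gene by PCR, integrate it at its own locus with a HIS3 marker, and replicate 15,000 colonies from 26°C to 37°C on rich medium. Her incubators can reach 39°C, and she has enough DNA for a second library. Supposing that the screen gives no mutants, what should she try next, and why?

Model answer: The design looks for failure at one high level of stress, and the natural response to an empty screen is to raise that level. Both rely on harm increasing steadily with the stress. Where the stress also induces protective changes, harm can peak partway up the range, and escalation may move further from the useful condition.

For Boi1, the protective change is suspected to be an increase in PI(4,5)P2 at 37°C, which would assist a weakened lipid-binding PH domain. Mutants helped in this way would be scored as normal, and she might wrongly decide that the gene cannot give conditional alleles.

She should go cooler. Several full-length boi1 mutants grow at 26°C, fail at 35°C and recover at 37°C, and there is no assurance that 39°C would expose them. She should also change the construction, for a reason that cannot be deduced from the temperature argument. These alleles have been obtained on centromeric plasmids but not by integration, perhaps because plasmid expression is slightly higher.

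She should therefore build the second library on a centromeric plasmid in boi1Δ boi2Δ cells, and remove a covering BOI1 URA3 plasmid on 5-FOA at 26°C. Replicas go onto measured shelves at 26°C, 35°C and 37°C for two days. Expecting only a handful of hits, she should retest by serial dilution every colony that fails at 35°C, even if it thrives at 37°C.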